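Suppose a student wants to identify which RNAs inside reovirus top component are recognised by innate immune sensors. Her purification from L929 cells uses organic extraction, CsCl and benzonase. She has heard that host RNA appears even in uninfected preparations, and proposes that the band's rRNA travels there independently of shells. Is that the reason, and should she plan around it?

Does the background occur? Yes, the equivalent capsid-free fraction yields host reads. For one strain, and possibly others, the band's abundant 18S shows no significant enrichment over it.

Is her explanation right? It probably is, but sequencing measures proportions. Shells holding lots of randomly captured rRNA could look like a mock containing very little.

What should she do? Either way, surviving benzonase does not establish packaging. She should purify equal numbers of infected and uninfected cells identically, sequence the same gradient position, and take the RNAs enriched over mock into her sensor assays.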